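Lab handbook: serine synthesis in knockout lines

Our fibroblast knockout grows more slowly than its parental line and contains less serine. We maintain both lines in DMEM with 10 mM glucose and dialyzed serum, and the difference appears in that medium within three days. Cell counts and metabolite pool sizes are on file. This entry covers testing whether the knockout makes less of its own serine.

A hasty reading could mistake poor precursor labeling for blocked serine synthesis. Weak labeling troubles galactose cultures, which need a 10–30 minute spike of labeled glucose. These cells show their defect on glucose, so label their growth sugar as usual.

1. Substitute 10 mM [U-¹³C₆]glucose in otherwise identical medium, because this preserves the growth conditions.
2. Collect a time course, because plateaus can hide rate differences.
3. Confirm similar 3-phosphoglycerate labeling between lines, because serine inherits that label.
4. Compare corrected serine M+3 fractions, because they report newly made serine.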